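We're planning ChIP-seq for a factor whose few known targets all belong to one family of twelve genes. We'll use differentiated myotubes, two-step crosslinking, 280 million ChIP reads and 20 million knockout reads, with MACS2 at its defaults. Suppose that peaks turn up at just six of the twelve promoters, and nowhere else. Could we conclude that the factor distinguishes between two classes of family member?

Best answer: Your argument would rest on absences, in a comparison where one dataset dwarfs the other. A program can put such datasets on a common scale without giving the answer that equal amounts of data would give, so some absences may belong to the analysis.

Here MACS2 has a fourteenfold gap to close. When sites are few, a library that deep can yield roughly half the peaks obtainable from random portions of itself. This has no established explanation and has been documented for only one factor, with an early version. But six out of twelve is just what it could produce, and your two classes might be imaginary.

So you couldn't conclude that yet. Scaling down inside MACS2 differs from subsampling, and you need to try the latter. Take five random 10% subsets before removing duplicates, and call each against the knockout at q = 0.05. If they give more peaks, abandon the list of six.

Next, see whether the subset list is complete. Call again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length, and keep peaks consistently passing 0.01 in pairwise irreproducible discovery rate analysis. Look for agreement with the default subset calls. Even this can miss a weak site, so inspect the ChIP and knockout tracks at each remaining promoter, and report any additions separately.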